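After an hour in strong sulfuric acid, a coarse cellulose powder can still leave undissolved grains, probably because the acid enters their tight packing slowly. Its glucose content then reads low. Finer powders dissolve on the same schedule, so their success gives the analyst no warning.

A peptide released by bacteria in a stirred reactor can almost vanish from an assay that begins with acid extraction, probably because membrane vesicles enclose it. Free peptide added as a control is measured normally. Both methods seem sound on accessible material and underreport the sheltered kind.

**Exercise**

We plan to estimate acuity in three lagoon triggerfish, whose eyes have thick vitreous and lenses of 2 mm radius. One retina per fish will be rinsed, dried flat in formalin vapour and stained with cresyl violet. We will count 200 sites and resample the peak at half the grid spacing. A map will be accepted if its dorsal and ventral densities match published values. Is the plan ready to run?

**Solution**

The acceptance test examines the easy material. The periphery is our fine powder or free peptide, while cells beneath residual vitreous are the grain interiors or enclosed product. If dye misses them, the map can pass with its peak too low, and a finer grid cannot recover them. Acuity varies with the square root of density, so a two- to threefold undercount lowers it by about 30–40%.

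The plan needs revising. Thick vitreous can hold fastest along the central meridian, weakening the stain where cells are densest, and probably producing a low, interrupted streak. Keep each fish's second eye as a spare. Remove the gel without scraping the ganglion layer, inspect the centre and meridian again, and record remnants. Before counting, require staining there to match the periphery. Replace any retina with faint areas over the likely streak, and report separate peaks only when they recur in clean, evenly stained mounts.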